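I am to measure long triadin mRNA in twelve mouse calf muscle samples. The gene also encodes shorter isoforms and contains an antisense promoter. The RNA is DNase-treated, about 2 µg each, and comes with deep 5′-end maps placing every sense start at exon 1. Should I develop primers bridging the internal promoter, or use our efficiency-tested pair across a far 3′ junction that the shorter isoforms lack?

With the second option I would be recognising a transcript by its tail alone. That goes wrong when something else in the sample has the same tail and is added to the count. Mouse heart is such a place: the antisense promoter also launches a sense RNA, which splices its own first exon onto the distal exons. There, I would need a forward primer upstream of that promoter.

But the confusion requires a second sense start, and these very samples have only one. Anything carrying my junction began at exon 1 and ran past the ends of the shorter isoforms, which makes it the long mRNA. A bridging pair would have nothing extra to exclude. I'll use the existing distal pair, with our ordinary reference genes and controls.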